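Dear student,

When two things measure the same, we tend to credit both to the one we expected.

Separate plasma by size, and a fat-linked oligonucleotide drug emerges where albumin does. Albumin seems the obvious carrier, yet the peak can remain when albumin is absent, possibly because a scarcer protein of similar size grips the drug.

Likewise, an analyst measuring a minor form of the algal toxin microcystin can unknowingly include isomers with the same mass and retention time. Only fragments that locate a missing methyl group distinguish them. In both cases, identity takes a second property.

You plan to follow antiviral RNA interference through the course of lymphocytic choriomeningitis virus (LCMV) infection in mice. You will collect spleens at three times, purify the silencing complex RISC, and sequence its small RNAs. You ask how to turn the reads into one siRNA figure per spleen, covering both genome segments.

The tempting definition, any viral read of 21–23 nt, rests on size, and so admits everything else that size. Your window is the albumin peak, and its other occupants are known. LCMV yields abundant 5′-end fragments bearing a non-templated G, apparently made largely without Dicer. They survive RISC purification and spill upward from a 20-nt peak, so your time course could exaggerate the response.

Let that G distinguish them, as the methyl does the isomers. Align locally to host and complete viral sequences, allowing three soft-clipped bases and including them in read length. Tally terminal reads with an extra 5′ G separately. Keep the other terminal reads, because likely siRNAs concentrate there. Since flagging may catch some true siRNAs, report 21–23-nt reads per million host miRNA reads both with and without the flagged set.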